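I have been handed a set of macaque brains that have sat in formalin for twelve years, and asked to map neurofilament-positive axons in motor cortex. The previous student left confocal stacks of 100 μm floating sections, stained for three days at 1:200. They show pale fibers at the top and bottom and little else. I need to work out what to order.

Normally I would buy another antibody, but that could discard one that simply hasn't reached the interior. I'll first dim the autofluorescence with 18–24 hours under ultraviolet light. Then I'll run three cold 72-hour incubations, mixing new primary at 1:200 each time, followed by two fresh two-hour applications of secondary. I shouldn't need retrieval or clearing. Support for this is largely qualitative and comes from human tissue, so I'll compare depth profiles after one, two and three rounds on neighboring macaque sections, with no-primary controls.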